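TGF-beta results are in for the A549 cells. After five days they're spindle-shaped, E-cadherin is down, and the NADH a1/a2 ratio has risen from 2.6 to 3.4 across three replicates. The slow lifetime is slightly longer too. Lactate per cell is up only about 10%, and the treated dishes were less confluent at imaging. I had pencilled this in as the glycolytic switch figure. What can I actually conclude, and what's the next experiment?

You can conclude that TGF-beta produced EMT-like changes accompanied by an apparent shift towards free NAD(P)H, but I wouldn't call it a glycolytic switch yet. Density alone can alter a1/a2, and 10% more lactate is weak support, particularly if the treated cells are larger. The longer slow lifetime could reflect altered enzyme binding, more NADPH or fitting covariance. EMT also often lowers keratin, whose fluorescence (about 1.5 ns) can pass for bound NADH. Losing it could raise both a1/a2 and the slow lifetime, though its contribution in A549 is uncertain.

Next I'd run a density-matched experiment with a flux measurement:

1. Refit the existing data with common fixed lifetimes, or compare phasors, to check that the shift survives.

2. Seed both groups at three densities so that confluence overlaps on day five, with three independent repeats. Change the medium at the same time before imaging.

3. Image at 740 nm, which favours NADH, and 800 nm, which favours keratin, and blot for keratins 8 and 18. Suspect keratin if it falls and the shift is larger at 800 nm.

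4. Measure lactate secretion and glucose consumption over 6 to 12 hours in fresh medium with dialysed serum and about 5 mM glucose, so depletion is measurable. Normalise to both cell number and protein.

5. Measure oxygen consumption and glycolytic proton efflux in parallel if you have a Seahorse.

If the 740 nm shift persists at matched density and glycolysis rises relative to respiration, you have your figure. If matching density removes it, density was the likely explanation. If it persists without a flux or keratin change, present it as altered NAD(P)H binding accompanying EMT.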